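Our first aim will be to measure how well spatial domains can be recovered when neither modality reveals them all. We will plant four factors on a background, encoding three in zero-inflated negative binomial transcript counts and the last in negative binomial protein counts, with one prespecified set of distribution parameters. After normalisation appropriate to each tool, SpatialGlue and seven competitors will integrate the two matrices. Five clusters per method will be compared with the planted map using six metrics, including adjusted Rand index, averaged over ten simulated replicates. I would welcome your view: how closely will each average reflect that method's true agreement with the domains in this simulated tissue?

Each average should be a good estimate of that method's agreement with the planted domains. The true map is known exactly, five clusters match the four factors plus background, and every method receives the same data with suitable normalisation. Ten replicates give a standard error of roughly a third of the standard deviation between runs.

The single set of distribution parameters might seem a weakness, since different dropout, dispersion or signal strength could favour different methods. That would matter if the aim were to rank the tools across tissues in general. Here, however, the parameters define the tissue being asked about. A method that suits them really does recover its domains better, and prespecifying them prevents tuning towards a preferred winner.

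The straightforward reading therefore holds. The averages should closely reflect each method's true agreement in this simulated tissue, with uncertainty that can be read from the spread of the replicates. Report them with confidence intervals, and use paired differences across replicates to compare methods whose scores are close.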